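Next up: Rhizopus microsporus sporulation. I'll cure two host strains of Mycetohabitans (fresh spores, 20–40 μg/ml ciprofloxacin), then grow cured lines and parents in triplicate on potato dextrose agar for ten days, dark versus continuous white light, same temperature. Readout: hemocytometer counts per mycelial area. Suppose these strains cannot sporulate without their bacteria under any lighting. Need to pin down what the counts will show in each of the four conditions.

Cured lines differ from their parents in antibiotic history as well as bacterial content. Ciprofloxacin carryover would have to abolish fungal sporulation to mislead, which is unlikely after passage on drug-free agar. Incomplete curing matters more, since surviving bacteria could restore sporulation, so their absence should be confirmed by PCR after that passage.

The inoculum could also differ, because cured lines must be propagated as mycelium while parental plugs carry spores. Carryover would be tiny beside a ten-day spore crop, and starting both from young mycelial margins largely removes it. Differences in colony area or density could shift normalized parental counts, but cannot turn abundant spores into none.

For both strains, the cured lines should therefore give no spores above the detection limit in darkness and none in continuous light, producing only vegetative mycelium. Parents should give substantial counts in darkness and substantial counts in light. Lighting may change the parental yield, but the stated dependence on bacteria does not fix the direction or size of that change. Reproducible sporangia on a cured plate would call for checking for residual bacteria or contamination.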